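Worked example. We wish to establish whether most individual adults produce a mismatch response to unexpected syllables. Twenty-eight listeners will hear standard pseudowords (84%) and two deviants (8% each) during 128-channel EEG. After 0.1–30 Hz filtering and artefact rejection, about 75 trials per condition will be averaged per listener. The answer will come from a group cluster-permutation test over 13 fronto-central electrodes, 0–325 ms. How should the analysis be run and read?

The group test cannot establish that most adults respond, so we must add an individual analysis. A significant cluster indicates an average difference. One extreme listener would rarely produce it, because variance rises too, but eight or ten strong responders among 28 could.

We should therefore permute deviant and standard trial labels within each listener, using the prespecified electrodes and window, and estimate prevalence from the number who reach significance. Allowing for 5% false positives, roughly 20 of 28 would support a population majority. With only 75 trials per condition, real responses will often be missed, so a lower count would leave the question open and call for more trials per person.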